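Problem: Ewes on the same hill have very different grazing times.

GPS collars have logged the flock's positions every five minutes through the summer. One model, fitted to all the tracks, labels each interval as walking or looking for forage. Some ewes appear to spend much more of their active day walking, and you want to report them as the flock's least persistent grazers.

Before ranking the ewes, compare pooled hidden Markov models with two movement states and with three: focused search, broad search and transit. A single search state can push loose, meandering grazing into transit, so wide-ranging grazers look like walkers. The loss differs among ewes, which rules out a flat correction.

With rest set aside, map both classifications. Keep the third state if it collects the meanders and leaves transit fast and straight. Otherwise, keep two. Add each ewe's two search shares and see whether the ranking holds. Confirming grazing requires observation or sensors.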